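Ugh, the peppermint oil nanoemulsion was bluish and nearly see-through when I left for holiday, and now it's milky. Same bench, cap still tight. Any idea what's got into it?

Most likely it's Ostwald ripening. Peppermint oil is slightly water soluble, so it migrates from small droplets to larger ones, which scatter more light. Compare DLS with your original size and check a drop under the microscope.

- Uniform milkiness with larger droplets fits ripening. Remake it with 30 to 50% of the oil replaced by sunflower oil or medium-chain triglycerides, blended in before emulsifying, since their insolubility opposes the migration.
- Free oil on top suggests coalescence too, perhaps after a warm spell. Try more surfactant and cooler storage.
- An off smell, a pH drop or visible microbes means you should bin it and use a preservative next time.

Sonicating a clean sample may restore the blue look, but it will cloud again unless you reformulate.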